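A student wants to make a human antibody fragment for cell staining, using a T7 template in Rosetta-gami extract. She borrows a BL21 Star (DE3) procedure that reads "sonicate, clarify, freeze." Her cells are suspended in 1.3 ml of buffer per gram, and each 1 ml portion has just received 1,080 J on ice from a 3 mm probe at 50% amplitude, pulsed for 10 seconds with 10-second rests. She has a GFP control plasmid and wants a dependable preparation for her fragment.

Question 1: What should she consider before following the rest of the procedure?

She should consider her energy per volume, which is 1,080 J divided by 1 ml. For these settings, about 270 J/ml is low and 540 J/ml is the expected optimum, so she has delivered double. Even BL21 Star, which does well frozen directly after optimal lysis, loses activity at her dose and benefits from run-off, a warm incubation of the clarified extract. Neither the strain nor the use of T7 settles whether she can omit it.

Question 2: How should she finish today's lysate?

She should add DTT to 3 mM and clear it at 12,000 × g and 4°C for 10 minutes. The supernatant then gets 60 minutes at 37°C and an identical second spin, after which she flash-freezes the liquid in aliquots. Because the strain is new to her, she should freeze half after the first spin for comparison. She can expect the incubated half to do better, although the size of the gain is not well established and it may still fall short of properly sonicated extract.

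Question 3: How can she choose a lasting protocol?

She should combine three doses (270, 540, and 1,080 J/ml), two harvest stages (exponential and stationary), and the presence or absence of run-off. Each of the twelve extracts goes into three reactions for 20 hours at 30°C. She must measure the soluble fragment, because in Rosetta-gami, GFP can benefit from run-off at a dose where another protein does better without it.

For every dose and stage, she divides yield with run-off by yield without, expecting more than one at the top dose. An ANOVA interaction term tests whether the benefit depends on energy, which changing one factor at a time cannot reveal. Finally, she confirms the winner with separately grown cells and recalibrates whenever her sonication setup changes.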